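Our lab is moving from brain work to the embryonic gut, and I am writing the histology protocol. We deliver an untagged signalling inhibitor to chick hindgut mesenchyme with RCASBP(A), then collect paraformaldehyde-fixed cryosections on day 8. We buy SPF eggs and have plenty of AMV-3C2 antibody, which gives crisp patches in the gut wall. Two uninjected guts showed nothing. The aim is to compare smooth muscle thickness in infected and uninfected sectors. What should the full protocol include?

Define infected sectors by the subgroup A envelope protein, gp85. AMV-3C2 recognizes the Gag protein p19, which SPF embryos commonly make from endogenous proviruses in clone-like patches. Expression varies among flockmates, so two clean guts say little about the next one, and p27 shares the problem.

1. Confirm the subgroup on your vector map. The endogenous loci are E, so envelope detection distinguishes A–D vectors from them, but cannot distinguish an E vector.
2. Stain about every fifth section of uninjected guts for Gag. If a fraction p of embryos is positive, n embryos miss it with probability (1−p)^n. Assuming one-third, eight miss it about 4% of the time. The limited evidence comes from White Leghorn heads, so gut rates are unknown. Save sections adjacent to any positives, and rescreen as flocks turn over, every 30–40 weeks.
3. Incubate fixed cryosections with chicken anti-subgroup A antiserum overnight at 4°C, starting at 1:5000. Detect with fluorescent anti-chicken IgY.
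4. Titrate on known infected and uninjected tissue, because support for this antiserum is thin and unpublished. Your most informative control is uninjected Gag-positive tissue, which must be envelope-negative. Include a secondary-only slide to reveal the embryo's own IgY.
5. If no suitable antiserum is available, use in situ hybridization against the subgroup-specific regions of gp85. Future constructs could carry a tag or reporter, with the insert kept below about 2.5 kb.
6. Outline sectors from the envelope signal before measuring muscle. Check inhibitor expression separately, since envelope does not prove it.

To check the eggs for viral particles, run RT-PCR on centrifuged, DNase-treated amniotic fluid, with infected and no-reverse-transcriptase controls. A negative result does not exclude tissue Gag. Genomic PCR will not predict staining either, because nearly all embryos carry the p27 region.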